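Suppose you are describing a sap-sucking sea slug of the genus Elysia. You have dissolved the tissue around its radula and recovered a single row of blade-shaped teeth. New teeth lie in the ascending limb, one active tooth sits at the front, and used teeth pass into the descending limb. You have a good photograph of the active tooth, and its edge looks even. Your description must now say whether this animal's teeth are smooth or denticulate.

Most of you would write "smooth", perhaps after checking a few unused neighbours. But a single radula can carry both kinds of edge, and the difference need not follow age. An old tooth that you dismissed as worn may have denticles that the active tooth lacks. If there are sixteen teeth and you inspect four, you leave three quarters unseen. A light microscope pushes you further toward "smooth", because it may not resolve fine denticles.

So lay the radula on its side, exposing the cutting edges of both limbs, and use scanning electron microscopy. Take an overview and number the teeth in both directions from the active one.

Now comes the step that matters most. Photograph the full edge of every fully formed tooth you can reach, through the ascending limb, the active tooth and the entire descending limb. Keep going when the first few agree.

Call each tooth denticulate, smooth or unscorable, and write down its position and any damage. Tilt the stage before you believe a smooth edge. Anything hidden, dirty or broken is unscorable. Then report, limb by limb for each animal, how many scorable teeth there were and how many were denticulate.

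One clearly denticulate tooth proves that the animal makes denticles. If you find both states, write "smooth or finely denticulate within one radula" and show both, with their positions. Write "smooth" only when both limbs lack denticles, and give your coverage and resolution.

Is wear responsible? Look at several adults first. Consistently denticulate unused teeth and smooth used ones would support it, but feeding cannot have smoothed a tooth that was never used. If the states are scattered, leave the cause open. The evidence is thin, and we do not know how common mixing is.

Finally, never split species solely on a feature that varies inside one animal. Compare tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA, and regard old reports of smoothness from light microscopy or one tooth as unconfirmed.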